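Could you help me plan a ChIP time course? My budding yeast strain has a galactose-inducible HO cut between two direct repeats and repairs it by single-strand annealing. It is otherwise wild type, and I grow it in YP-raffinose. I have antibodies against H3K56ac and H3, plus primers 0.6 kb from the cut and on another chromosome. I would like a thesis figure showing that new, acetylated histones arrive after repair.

Most people would induce HO, wait until repair is complete, and look for more H3K56ac per H3. That will probably give you a flat line, because sirtuins appear to strip the mark before it builds up. Checkpoint downregulation of Hst3 cannot be relied on to save it.

1. Split your culture and give half 25 mM nicotinamide to inhibit sirtuins. Add it before reassembly starts and keep it there. This step matters most.
2. Track cutting and repair in each half, and crowd your samples around the first appearance of product. The signal is temporary even with inhibitor.
3. Use both antibodies on each chromatin preparation.
4. For each primer pair separately, plot (H3K56ac IP/input)/(H3 IP/input) relative to its value before cutting.
5. Blot for Rad53 phosphorylation to see whether treatment changed the checkpoint.

You are looking for a passing peak specific to the cut site in the treated half. Show H3 loss and recovery alongside it as your evidence of reassembly. This approach rests on limited evidence, so locate your own peak with a pilot run.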